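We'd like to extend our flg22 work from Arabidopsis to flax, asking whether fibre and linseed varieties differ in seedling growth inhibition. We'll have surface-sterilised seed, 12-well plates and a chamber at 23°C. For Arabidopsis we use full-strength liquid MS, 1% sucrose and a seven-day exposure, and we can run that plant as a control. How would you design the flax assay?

Be careful about which settings travel with the method. Conditions that became standard because they worked for one subject can put another where its response barely shows. Fat cells raised in the cool illustrate this: their extra respiratory capacity is plain at 31°C, yet can be invisible at the standard 37°C. Nobody knows what caps it.

Your nearest equivalent of that temperature is the sugar concentration. In poppy, medium with 1% sucrose can erase measurable flg22 inhibition in cultivars that respond consistently without it, possibly because the sugar covers the growth cost of immunity. That rests on little evidence, and I can only suspect it for flax. If it applies, you could report an insensitive species or a spurious divide between fibre and linseed types, with your Arabidopsis control working throughout.

So test sucrose dependence before comparing varieties. Give a representative of each type four treatments: water or 5 µM flg22, each with 0% or 1% sucrose. Match MS strength, volume and any medium changes. Weigh at least eight seedlings per group after a week, calculate inhibition against mocks in the same medium, and repeat. If sugar is interfering, inhibition should strengthen without it. Provided the sucrose-free controls stay healthy and inhibition is reproducible, run the whole panel without sucrose.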